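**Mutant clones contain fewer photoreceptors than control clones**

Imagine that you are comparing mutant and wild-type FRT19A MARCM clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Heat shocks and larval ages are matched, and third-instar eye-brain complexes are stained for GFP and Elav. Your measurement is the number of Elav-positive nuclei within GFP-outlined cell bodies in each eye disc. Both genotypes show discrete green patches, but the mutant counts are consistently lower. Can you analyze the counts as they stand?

**Assessment:** Yes, the ordinary comparison applies.

GFP can mislead in this genotype when the things being counted are axons in the optic stalk or brain. Bolwig's nerve stains with anti-GFP despite Tub-Gal80, and someone tallying projections can take it for part of a clone. Your measurement, however, consists of cell bodies in the eye disc. The nerve crosses that tissue but has no cell bodies in it, so it contributes nothing to either total, whatever makes it stain. The counts need no correction or additional control on its account.

**Action:** Count each Elav-positive nucleus enclosed by membrane GFP once, following it through neighboring optical sections. Apply the same criteria to both genotypes. Summarize the counts by disc, allowing for the fact that two discs from one larva are not independent animals, and compare the groups as planned.

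**Interpretation:** Treat the green cell bodies as clonal cells. Report that the mutant discs contain fewer labeled photoreceptors than the matched controls, and give the size of the difference.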